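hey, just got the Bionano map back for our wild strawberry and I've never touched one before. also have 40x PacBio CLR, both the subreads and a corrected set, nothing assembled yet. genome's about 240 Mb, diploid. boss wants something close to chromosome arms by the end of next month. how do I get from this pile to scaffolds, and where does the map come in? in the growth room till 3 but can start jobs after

Assemble and polish the PacBio reads first. The map comes in afterwards, using the spacing of labelled sites to order and orient contigs and catch false joins.

- After 3, start Flye on the subreads (converted to FASTQ) with --pacbio-raw and --genome-size 240m. Allow about a day on 32 cores. Canu on the same subreads is a good fallback if that's fragmented. Skip the corrected set unless Canu made it, since substituting another corrector (CONSENT, at least) can leave Canu's assembly fragmented and incomplete.
- Polish with pbmm2 and Arrow, which needs the original subread BAMs.
- Check size and BUSCO. If it's well over 240 Mb or heavily duplicated, run purge_dups, since leftover haplotypes confuse scaffolding.
- Run Hybrid Scaffold in Bionano Solve or Access with your FASTA and the assembled CMAP. Enable conflict resolution and check the cuts against mapped reads.
- Add back the unscaffolded contigs, then compare with the seven Fragaria vesca chromosomes in a dot plot.

Ask the facility today which enzyme they used and whether you have an assembled CMAP or just BNX molecules. They may also run the scaffolding for you.

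Your deadline is realistic, especially with a DLE-1 map. If the scaffolds fall short, RagTag can order them against F. vesca, though those joins assume the same chromosome structure.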